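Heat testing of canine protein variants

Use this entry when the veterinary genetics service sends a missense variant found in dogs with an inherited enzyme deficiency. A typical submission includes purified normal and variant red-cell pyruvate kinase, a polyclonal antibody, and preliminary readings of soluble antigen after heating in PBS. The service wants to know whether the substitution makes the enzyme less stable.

These readings count the protein that escapes irreversible aggregation. Inside a red cell, concentrated haemoglobin crowds other proteins and encourages association. PBS lacks this effect, so it can make a fragile variant look normal.

1. Prepare both enzymes at 250 μg/ml, each with and without 30% (w/v) Ficoll 70. This step matters most, because only all four combinations separate a general Ficoll effect from a weakness of the variant.
2. Heat triplicates together for two hours, piloting 37–70°C and then using 2°C steps, because Ficoll may move the transition. Hold matched controls at 4°C to define 100%.
3. Chill, dilute to one low Ficoll concentration, and spin at 10,000 × g for 20 minutes. Otherwise, viscosity can leave aggregates suspended.
4. Assay supernatants against matched standards, since Ficoll may affect ELISA.
5. Fit midpoints and report variant minus normal for each medium, then the Ficoll gap minus the PBS gap, with confidence intervals. A negative difference shows selective destabilization.
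6. Titrate Ficoll and compare dextran and sucrose before blaming crowding, because supporting evidence for this approach remains thin.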